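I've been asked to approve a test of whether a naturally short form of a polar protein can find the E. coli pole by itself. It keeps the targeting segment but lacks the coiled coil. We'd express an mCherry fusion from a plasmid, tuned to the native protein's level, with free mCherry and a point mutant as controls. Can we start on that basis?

Overexpression artefacts are the standard objection, but we'll be working at native abundance.

What bothers me is that I'd only ever see this protein wearing one particular label. Anything bolted on can take interactions away or lend new ones. I remember that a Toxoplasma kinase with a fluorescent degradation tag can support movement poorly before its removal is induced, probably because the tag is bulky.

Could my label lend something? mCherry is called monomeric, but seems to self-associate weakly in bacteria, so it could replace the very dimerization domain that this form lacks. I'd then assign the short form a polar role that it may never have. Both controls could look perfect, because pairing without the right sequence gives no foci.

I'll ask for three superfolder GFP fusions first: lysine 206 as the strict monomer, and alanine 206 and tyrosine 149 as independent dimerizers. We'll keep the linker and tagged end identical, match protein levels, and image each free tag. If the monomeric fusion localizes, I'll accept that no added dimerizer is needed. If only the other two do, I'll write that the short form localizes when dimerized.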